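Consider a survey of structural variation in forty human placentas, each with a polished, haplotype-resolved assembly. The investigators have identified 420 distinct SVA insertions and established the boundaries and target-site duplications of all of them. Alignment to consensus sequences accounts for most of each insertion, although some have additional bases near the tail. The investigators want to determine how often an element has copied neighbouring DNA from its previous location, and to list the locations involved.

Most analysts would begin by extracting extra segments of at least 30 bp and keeping those that map uniquely. This loses two classes of real 3′ transduction. Some are as short as about 9 bp and often consist only of the parent's target-site duplication (TSD). Others map several times because the reference contains siblings carrying the same segment. The following procedure recovers both.

1. Align every insertion to its subfamily consensus. Save any non-SVA sequence, other than poly(A), lying before the downstream TSD, however short. Ignore isolated substitutions, which most tails contain. Do not demand an internal tail or second polyadenylation signal. Do not mask repeats, since half or more of transductions contain them.

2. Map the longer segments and inspect every strong hit. Exclude as probable copies any that are followed by poly(A) or enclosed with an SVA in one TSD pair. The origin lacks these features and is usually present in chimpanzee. Map composite segments in pieces, but count their insertion once.

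3. Search upstream of each origin for a source SVA, using available references and the survey's own insertions. Confirm it by locating its TSD in the segment. A clear origin is sufficient even if the source cannot be found.

4. For short segments, select candidate parents by subfamily and shared variants, then align the whole insertion to each parent with its flanks. Make a call when the extra bases match the sequence immediately beyond the parent's tail, starting with the parent's TSD, which is distinct from the new insertion's. Mark the rest unresolved.

5. Estimate chance exact matches as N/4^k, for N candidates and k bases. This understates the risk for A-rich sequence, and the false-positive rate is unmeasured, so search unrelated SVA flanks to decide what length to trust.

6. Group insertions that share a segment, verify that their origins agree, and report the frequency with and without short calls.

Do not apply this procedure to error-prone sequence or uncertain boundaries.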